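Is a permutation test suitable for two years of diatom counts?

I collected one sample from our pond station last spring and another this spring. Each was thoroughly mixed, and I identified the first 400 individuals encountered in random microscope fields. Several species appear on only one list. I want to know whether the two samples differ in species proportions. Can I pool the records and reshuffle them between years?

Yes, you can. Pooled shuffling causes trouble when it is subtracted as noise from a change in total biomass. Because it keeps each year's catch size, it reproduces any general fall in numbers, and the subtraction removes real decline. That job calls for a baseline made by halving each sample.

You stopped at 400 both times and are asking about proportions. Your totals contain no decline to erase, and equal relative abundance is exactly the hypothesis that shuffling tests.

Calculate a statistic, such as Pearson's chi-square, on the species-by-year table. Pool the 800 records, deal them randomly into two groups of 400, and recalculate it. Repeat this 9,999 times. If b shuffles give a value at least as large as yours, p = (b + 1)/10,000. Show the proportions alongside the test so that readers can see which species differ.

The conclusion applies to these two samples, and a species missing from one count may still have been in the pond.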